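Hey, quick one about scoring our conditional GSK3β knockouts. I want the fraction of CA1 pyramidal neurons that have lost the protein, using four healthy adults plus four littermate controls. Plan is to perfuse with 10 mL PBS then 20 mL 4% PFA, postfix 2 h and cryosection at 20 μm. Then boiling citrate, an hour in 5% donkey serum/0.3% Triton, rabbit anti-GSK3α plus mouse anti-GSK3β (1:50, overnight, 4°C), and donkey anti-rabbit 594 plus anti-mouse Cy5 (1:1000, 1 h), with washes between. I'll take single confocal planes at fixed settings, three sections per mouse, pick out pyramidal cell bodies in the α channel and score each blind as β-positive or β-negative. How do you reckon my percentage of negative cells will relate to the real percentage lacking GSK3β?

GSK3α persists when β is deleted, so your α channel picks out neurons regardless of their β status, and a single confocal plane separates each cell body from the surrounding neuropil. An anti-mouse secondary can also bind endogenous IgG, but to hide knockout cells, that IgG would have to be inside pyramidal somata at levels rivalling the real stain. In healthy adults, the blood-brain barrier keeps nearly all of it out, and perfusion clears most from the vessels, so it shouldn't change your calls.

I reckon your percentage will closely match the real fraction lacking GSK3β, give or take sampling variation, with the littermate controls showing almost no negative cells.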